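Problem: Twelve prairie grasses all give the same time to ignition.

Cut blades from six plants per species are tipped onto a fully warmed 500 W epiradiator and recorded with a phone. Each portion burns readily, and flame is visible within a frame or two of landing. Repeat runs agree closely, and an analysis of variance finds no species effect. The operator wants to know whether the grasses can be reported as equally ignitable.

Lift the samples off the disc by fixing 2-mm wire mesh about 1 cm above it. Fine blades touching a 500 W disc can ignite as fast as they are loaded, which hides any species differences. These runs therefore do not show equal ignitability, and extra plants or a faster camera are unlikely to rescue them.

1. Check the empty mesh with a thermocouple. Aim for 370–400 °C, with a steady vertical airflow of 0.1 m/s.
2. Weigh out 0.2 g portions of 2-cm pieces.
3. Try the thinnest, driest grass and the thickest, wettest one. Move the mesh up if flame is immediate, or down if a sample only smoulders.
4. Lock the height once both flame and the shorter delay clearly exceeds loading time and covers many frames.
5. Repeat the comparison at 25 frames per second, dividing the frame count from placement to first flame by 25.

Expect roughly 1–4 seconds. The evidence for these settings is limited, so plot your new times and confirm that they no longer bunch near zero.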